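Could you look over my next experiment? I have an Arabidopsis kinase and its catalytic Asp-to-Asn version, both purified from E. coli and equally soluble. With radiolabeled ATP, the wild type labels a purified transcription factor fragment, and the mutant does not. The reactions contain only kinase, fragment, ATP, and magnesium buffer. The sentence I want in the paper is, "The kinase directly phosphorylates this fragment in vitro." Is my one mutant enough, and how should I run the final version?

Keep your one mutant as the negative control and run the standard kinase assay.

Additional substitutions matter when a mutant fails to restore a cellular function and that failure is blamed on lost catalysis. A folded, primed mutant may also have lost functions that depend on conformation. In PKCα, for instance, D463N binds ATP over 1,000-fold more weakly than wild type and acts differently in cells, while the equally inactive D463H mimics or exaggerates wild type. Findings differ among laboratories, so for any later rescue experiment, check this yourself using two substitutions with measured ATP affinities.

Your reactions, however, contain purified components, and your readout is phosphate transfer itself. The mutant is there to show that labeling is unlikely to come from something else in the preparation. It does that job however weakly it binds ATP.

1. Purify both proteins in parallel, and match their amounts on a stained gel.
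2. Set up wild type with fragment, mutant with fragment, wild type alone, and fragment alone. If the fragment carries a large tag, include wild type with the tag alone.
3. Give every tube the same buffer, magnesium, and labeled ATP, and incubate them at the same temperature.
4. Remove samples at several times, and stop them in SDS sample buffer.
5. Separate the proteins by SDS-PAGE, stain to confirm loading, and image the label. Use the kinase-only lane to make sure that an autophosphorylated band is not being mistaken for your fragment.
6. Subtract background, normalize to the amount of fragment, and repeat with independent protein preparations.

If label accumulates on the fragment only when wild-type kinase is present, and the tag alone stays unlabeled, your sentence stands as written.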